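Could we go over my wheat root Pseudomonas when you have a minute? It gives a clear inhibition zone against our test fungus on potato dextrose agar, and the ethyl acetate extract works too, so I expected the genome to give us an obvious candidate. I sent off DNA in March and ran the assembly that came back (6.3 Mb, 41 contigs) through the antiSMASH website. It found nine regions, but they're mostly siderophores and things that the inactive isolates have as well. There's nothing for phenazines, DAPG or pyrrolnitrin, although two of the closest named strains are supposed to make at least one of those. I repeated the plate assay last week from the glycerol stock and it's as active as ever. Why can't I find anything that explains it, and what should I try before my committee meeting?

My best bet is that your strain makes something other than those three compounds, which vary even between close relatives. I'd consider these explanations, in order:

- The cluster is there but easy to overlook. Antifungal lipopeptide genes often split across contigs and resemble pyoverdine synthetases. Inspect NRPS regions at contig edges, and try a drop collapse test for surfactant.
- antiSMASH missed it. Rerun with loose strictness, and use tblastn to search for PhzE, PhlD and PrnD directly.
- A shared cluster is responsible, but your strain expresses it better. If adding 100 micromolar ferric chloride to the PDA removes the zone, suspect a siderophore.
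- The wrong isolate was sequenced. Compare gyrB or rpoD from your active stock with the assembly, since 16S separates pseudomonads poorly.

This week, do the searches, set up the iron plates and send off that PCR product. Then submit extracts of your strain, an inactive relative and uninoculated medium for LC-MS, grown on PDA because production depends on the medium. Peaks unique to yours are your candidates.

If nothing emerges, use long reads to join split clusters, or screen a few thousand transposon mutants for lost inhibition. For the committee, reproducible, extractable activity and a plan to identify it make a perfectly good result.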